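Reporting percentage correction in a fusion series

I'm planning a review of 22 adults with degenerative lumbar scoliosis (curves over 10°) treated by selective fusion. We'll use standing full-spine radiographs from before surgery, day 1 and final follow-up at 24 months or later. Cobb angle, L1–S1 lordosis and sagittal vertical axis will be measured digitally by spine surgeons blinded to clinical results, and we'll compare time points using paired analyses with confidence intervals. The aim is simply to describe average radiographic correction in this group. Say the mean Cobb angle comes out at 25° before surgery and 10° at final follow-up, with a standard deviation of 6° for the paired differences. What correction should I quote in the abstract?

I start with what a Cobb angle responds to, which is the projected tilt of the end vertebrae. That reflects the deformity, but also stance, rotation, painful spasm and where the reader draws lines on degenerate endplates. These can shift one reading by roughly 3–5°. Could they produce an average fall of 15°? Much of that error varies in direction between patients, and both films are taken standing, so I am not mistaking the relaxation of lying down for correction. The day 1 film is the most vulnerable to guarded posture, but it doesn't enter this calculation.

Next I ask what I would see if surgery had corrected nothing. Selecting curves over 10° could admit some that were overmeasured and would look smaller next time. With a mean of 25°, well above the threshold, I would put that effect at a degree or two at most, as a rough estimate. Untreated degenerative curves also tend to persist or progress, so I would expect about 25° or more at follow-up, nowhere near 10°.

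That leaves the arithmetic. The mean change is 15°, and its standard error is 6 divided by the square root of 22, or 1.28°. Multiplying by a t value of 2.08 gives a margin of 2.7°.

I would write: "Mean Cobb angle decreased from 25° to 10° at a minimum of 24 months, a mean correction of 15° (95% CI 12.3° to 17.7°), corresponding to 60% of the mean preoperative curve." That wording makes clear that the 60% comes from the group means.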